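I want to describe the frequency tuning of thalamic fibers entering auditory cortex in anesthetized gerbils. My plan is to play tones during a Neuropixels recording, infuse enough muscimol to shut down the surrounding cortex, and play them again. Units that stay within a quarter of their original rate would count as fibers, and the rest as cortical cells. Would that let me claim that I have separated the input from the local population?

Most people would start where I did, by keeping whatever the drug leaves untouched. But in the visual cortex of anesthetized mice, a large muscimol dose costs thalamocortical axons around 80% of their firing on average. Lost cortical feedback, presynaptic GABA-A receptors and drug reaching the thalamus are all possible reasons. Findings vary among labs, so I need to measure whether my gerbils show this. If they do, my cutoff would file real fibers under cortex and spoil both tuning samples.

Here is what the claim needs.

First, I pick candidates by shape, retaining small, multipeaked or widespread clusters that pass quality control. I average up to 50,000 spikes each, correct the channel sampling offsets and clip the display at 5 µV. I want a second peak longer than 1 ms that covers more than 10 Neuropixels 1.0 channels.

Second, I record baseline tone responses, ideally with a vehicle control. Starting from the mouse recipe, I put 100 nL of 2.5 mM muscimol beside the probe, wait about 5 minutes and repeat if cortical cells are still active.

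Third, I judge each candidate against the cells around it. Continued firing among nearly silent neighbors argues against a local source, even at a fraction of baseline. An unchanged rate among silent neighbors also fits an axon and tells me the drop is absent here. If everything stops or everything carries on, I revisit dose and spread.

Fourth, since individual fibers and neurons can overlap in their muscimol responses, I inject 100 nL of 100 µM tetrodotoxin into the medial geniculate before the cortex recovers. Almost complete loss of the leftover spikes supports a thalamic source. Persistence suggests another source or a missed injection.

I am dropping the rate cutoff, adding a geniculate pipette and basing my input tuning curves on the fibers that pass these steps.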